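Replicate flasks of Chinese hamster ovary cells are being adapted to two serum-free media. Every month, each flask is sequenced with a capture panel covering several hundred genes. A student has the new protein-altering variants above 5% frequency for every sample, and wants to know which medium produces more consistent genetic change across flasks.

**What could distort a comparison of all genes ever hit?**

Variants seen in just one month often add unshared genes. These lower Jaccard similarity, |A∩B|/|A∪B|, so the medium with more of them looks less consistent.

**Would the 5% threshold or a chance correction prevent this?**

No. Variants can briefly exceed 5%, and subtracting expected overlap leaves the union inflated.

**What should the student do?**

Compare mean within-medium similarity using everything, then rebuild the gene lists from variants detected in at least two months in the same flask and compare again. Show both, judging lasting change from the latter.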